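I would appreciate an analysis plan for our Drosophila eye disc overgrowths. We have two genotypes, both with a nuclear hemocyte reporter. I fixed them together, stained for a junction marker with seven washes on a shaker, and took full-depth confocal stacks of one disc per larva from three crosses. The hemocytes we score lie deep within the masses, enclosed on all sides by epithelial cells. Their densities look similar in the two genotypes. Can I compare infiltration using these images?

Yes, use the stacks you have. Seven shaken washes would concern me if you were scoring hemocytes on the outer surface. There, washing decides which cells get counted: none leaves an erratic background, about three or four gentle washes can expose the better retention of recruited cells, and rough treatment removes those too. That pattern has not held in every lab, so a surface study should test it first.

Your cells are enclosed in fixed tissue, where moving buffer cannot sweep them away. You have no reason to titrate washes or to blame them for the similar densities.

Code the files so that genotype is hidden, and confirm that nuclei are detectable at all depths. Count the enclosed reporter-positive nuclei using one boundary rule, and measure the volume of each mass. Plot hemocytes per unit volume for each larva. Then fit a negative binomial model to the counts, with genotype and cross as predictors and log volume as an offset.

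Report the density ratio and its confidence interval. A narrow interval around one supports similar infiltration.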